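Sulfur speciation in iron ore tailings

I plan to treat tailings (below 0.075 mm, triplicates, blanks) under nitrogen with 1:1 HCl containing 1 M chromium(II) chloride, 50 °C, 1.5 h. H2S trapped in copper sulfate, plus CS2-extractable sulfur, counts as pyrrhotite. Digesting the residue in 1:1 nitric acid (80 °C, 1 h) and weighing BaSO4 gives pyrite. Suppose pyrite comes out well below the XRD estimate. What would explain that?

Let's follow the pyrite sulfur, starting in the first flask. Hydrochloric acid alone, under nitrogen, dissolves pyrrhotite and barely touches pyrite, so the acid is an unlikely culprit. But we also have 1 M chromium(II), and acidic chromium(II) is the standard reagent for reducing pyrite to H2S. At 50 °C the reaction may be incomplete, but with fine grains and 90 minutes we should expect substantial attack.

That H2S reaches the copper trap, where we cannot distinguish it from pyrrhotite's and count it all as pyrrhotite. Carbon disulfide then removes elemental sulfur, leaving any surviving pyrite alone. Only this depleted remainder reaches the nitric acid.

Here we could lose a little more. Nitric acid can leave some pyrite sulfur as elemental sulfur, which is filtered off and never becomes barium sulfate. To explain the gap, much of the missing sulfur would have to remain in the final residue. That is worth checking, but it is probably secondary to the deliberate exposure to a strong reductant. Blanks would reveal neither loss.

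Our likeliest explanation is that chromium(II) reduced pyrite in the first step, making pyrite too low and pyrrhotite too high by the corresponding amount of sulfur, even if the total balances. We can confirm this by running pure pyrite through that step with and without chromium, and checking the tailings residue by XRD. For the separation, we should use chromium-free HCl under nitrogen, verify pyrrhotite recovery, extract elemental sulfur, and only then measure pyrite by boiling chromium(II) reduction or complete oxidation.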